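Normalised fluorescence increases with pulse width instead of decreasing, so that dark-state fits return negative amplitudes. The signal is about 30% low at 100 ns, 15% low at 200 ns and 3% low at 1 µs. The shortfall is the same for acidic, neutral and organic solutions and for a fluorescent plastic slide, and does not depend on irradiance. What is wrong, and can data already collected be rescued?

Your light pulses are almost certainly about 30 ns shorter than the width you request, and the data can very probably be rescued. All three shortfalls give the same loss: 30% of 100 ns, 15% of 200 ns and 3% of 1 µs. Normalising by the nominal width makes short pulses look dim, which the fit can only describe with a negative amplitude. The independence of sample and irradiance also points to the instrument.

The likeliest source is turn-on delay or finite rise time in the laser driver or acousto-optic modulator. If detection is gated, the gate could instead be clipping each pulse. To distinguish them, put a fast photodiode at the sample, terminate it in 50 ohms and plot pulse area against requested width. An intercept near 30 ns on the width axis confirms lost light, while an intercept at zero points to detection. Without a photodiode, use the plastic slide at low irradiance to measure the overall loss.

To rescue the data:

- Subtract background, then multiply each point by w/(w − 30 ns), where w is the nominal width. The factors are 1.43 at 100 ns, 1.18 at 200 ns and 1.03 at 1 µs.
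- Alternatively, divide by a low-irradiance slide curve taken with the same timing and drive settings. This is better if the loss is not exactly constant.
- Renormalise after correcting, and refit using the true optical widths. Fix the offset from your calibration, since it trades off against fast dark-state terms if left free.
- Drop points where the pulse never reaches its plateau, and downweight those near 100 ns, where a 3 ns error shifts the signal by about 4%.

The corrected slide curve should be flat, and your fitted rates should survive omitting the shortest pulses.

For future runs, lengthen the commanded pulses by the measured offset or correct the gate timing. Vary power with neutral density filters, because changing diode current can change the delay.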